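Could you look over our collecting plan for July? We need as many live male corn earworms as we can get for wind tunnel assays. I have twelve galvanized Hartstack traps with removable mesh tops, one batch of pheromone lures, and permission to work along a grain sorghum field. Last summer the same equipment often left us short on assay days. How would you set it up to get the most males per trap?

Cover the traps in white cheesecloth before they go out. Males apparently find a trap partly by its brightness against the crop, so dull metal mesh misses moths even when the lure is good.

Wrap the outside of the cone and the collector separately, so the top still lifts off, and leave the entrance and funnel clear. Use one weave and the same number of layers throughout. Center the lure in the entrance, at the customary 1 to 1.5 meters above ground, where no leaves screen the trap. Change the cloth when it gets dingy.

The improvement could be modest or severalfold, and the evidence is too limited to predict which. Measure yours by starting with six pairs, each containing one wrapped and one bare trap. Exchange positions within pairs every night, divide each catch by its pair's total for that night, and examine those shares beside the raw counts. Record survival too, since you need males that can fly. If wrapping delivers more usable moths, cover the other six.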